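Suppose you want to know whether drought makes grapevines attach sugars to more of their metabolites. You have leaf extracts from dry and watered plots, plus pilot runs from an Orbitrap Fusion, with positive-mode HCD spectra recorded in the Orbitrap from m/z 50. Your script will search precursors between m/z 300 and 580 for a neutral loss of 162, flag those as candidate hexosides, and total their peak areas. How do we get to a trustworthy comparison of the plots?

First raise the start of the fragment scan to about m/z 85, before you acquire the full set. Your script can find a neutral loss only if the remaining fragment is detected, and on a Fusion, detection can fall away above roughly five times the first mass.

Work it through with me. A precursor at 465 loses 162 and leaves 303. Five times 50 is only 250, so that fragment may fade, and your total would favor small hexosides. Your heaviest product is 580 minus 162, or 418. Divide by five and you get about 84. If you also want tiny fragments from metabolites under 250, make another injection from 50.

Some labs see this loss and others don't, so test your instrument. Take light, intermediate and heavy glycoside standards, freeze the energy and filling settings, and start at 50, 70, 85 and 100. Watch the absolute aglycone and precursor intensities, and pick the lowest start that preserves the ions you need. Then tune energy, acquire your samples, and compare the plots.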